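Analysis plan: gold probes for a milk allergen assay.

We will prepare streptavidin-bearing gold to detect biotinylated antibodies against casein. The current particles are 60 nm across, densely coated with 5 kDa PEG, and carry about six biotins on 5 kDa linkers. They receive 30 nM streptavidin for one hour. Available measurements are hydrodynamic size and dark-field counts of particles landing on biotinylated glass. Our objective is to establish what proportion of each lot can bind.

Rationale. We will not infer loading from the protein excess. Biotin on a linker that matches the surrounding brush is largely hidden, and its association constant k may be only 10²–10³ M⁻¹s⁻¹. At our concentration C and time t, occupancy f = 1 − exp(−kCt) would be about 1–10%, leaving most probes without protein. Size will serve only to monitor aggregation, since empty and active lots can look alike.

1. We will make a second formulation with 3 kDa background PEG and the same linker. Exposing the biotin is the change expected to matter most.

2. Both formulations will be added slowly to stirred streptavidin at 30, 300 and 3,000 nM and incubated for an hour.

3. Samples will be washed free of unbound protein and adjusted to one particle concentration.

4. We will fit the initial slope of landings against time and subtract the slope for a control blocked with free biotin.

5. We will confirm that rates are well below the calculated diffusive arrival rate. Near that limit, differently loaded lots would appear equal.

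6. The 3 kDa formulation will become the reference once its rate stops rising with protein concentration.

7. Mean loading will be calculated as m = N × (rate/reference rate), and the active proportion as 1 − exp(−m). Saturated loading N is at most six, so using six gives an upper estimate. A relative rate of 0.05, for example, would mean that at most about a quarter are active.

8. For weak lots, we will look for particles that pass without sticking and extend the incubation to separate slow binding from permanent burial.

Decision and limits. Production will use the shorter background at a concentration on its plateau. Loadings assume that capture is proportional to protein count. The expected slowdown has little support across particle sizes, so our concentration series will take precedence.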